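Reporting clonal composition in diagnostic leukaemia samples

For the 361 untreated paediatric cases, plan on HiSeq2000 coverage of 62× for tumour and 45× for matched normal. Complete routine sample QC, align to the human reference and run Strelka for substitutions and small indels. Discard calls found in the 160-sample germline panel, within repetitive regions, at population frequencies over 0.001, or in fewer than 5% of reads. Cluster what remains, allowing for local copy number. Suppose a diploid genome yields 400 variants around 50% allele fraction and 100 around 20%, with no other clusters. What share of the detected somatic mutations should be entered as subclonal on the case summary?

In a diploid genome, a heterozygous mutation carried by every cell appears in about half the reads. The 400 variants around 50% are therefore the clonal group, and their position also indicates a nearly pure tumour sample. The 100 variants around 20% are carried by roughly 40% of cells and form the subclonal group.

Could read sampling or the 5% filter distort these counts? At 62×, a variant at 20% has about 12 supporting reads, with a standard deviation of roughly three, while the cutoff sits at three to four reads. Very few members of that cluster would be lost. A clonal variant has about 31 supporting reads, with a standard deviation of roughly four, so the two groups overlap little and clustering should separate them well. Much rarer subclones could go unseen at this depth, but the summary asks about detected mutations, so they do not enter the calculation.

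The denominator is all 500 retained somatic variants, and the numerator is the 100 in the lower cluster. The 40% figure describes how many cells carry those mutations and belongs in a separate field. That the mutation share matches the cluster's allele fraction here is a coincidence.

Enter 20% of detected somatic mutations as subclonal (100 of 500).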